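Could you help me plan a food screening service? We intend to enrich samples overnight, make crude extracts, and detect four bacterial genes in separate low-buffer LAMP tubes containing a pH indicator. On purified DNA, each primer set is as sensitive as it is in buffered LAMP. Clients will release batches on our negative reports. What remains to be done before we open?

Measure each gene's detection limit in the food. A primer set can amplify from enriched extract without clearly changing colour, even when purified DNA and the other targets read correctly. This is known for one Vibrio set in autoclaved shrimp, so treat it as a risk for yours.

Spike target-free food in replicate, tenfold from 1 to 10,000 CFU per 2.5 g, alongside unspiked controls. Process it routinely, then compare colour with qPCR or buffered LAMP on the same extracts. Confirm negatives before release until a target is validated, and keep confirming wherever colour is less sensitive.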